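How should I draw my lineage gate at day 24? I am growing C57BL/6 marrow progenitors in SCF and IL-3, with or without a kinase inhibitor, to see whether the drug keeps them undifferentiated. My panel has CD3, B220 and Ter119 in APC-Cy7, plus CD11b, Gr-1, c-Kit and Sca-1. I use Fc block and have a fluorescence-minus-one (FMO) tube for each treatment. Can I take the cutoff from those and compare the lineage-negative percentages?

Best answer: That will probably undercount them. By day 24, mast cells usually dominate these cultures, and they can bind antibodies nonspecifically despite Fc block. An FMO lacks the lineage antibodies, so it misses the resulting broad, dim population, and you would call those cells lineage-positive. If your inhibitor changes mast cell numbers, it changes the error too.

For each treatment, add a tube containing the complete panel, with every lineage antibody swapped for a control of matching isotype, fluorochrome and concentration. Incubate the full stain, FMO and isotype tubes with heparin during Fc blocking. Choose the lowest dose that brings isotype staining near the FMO without dimming true positives in fresh marrow.

Draw the cutoff above the dim cells in the isotype tube, and confirm that fresh marrow positives clear it. The 99.5th percentile is a reasonable but unvalidated starting point.

Add FcεRIα in its own channel, since mast cells can resemble c-Kit+Sca-1+ progenitors, and report lineage-negative cells with and without it separately. The evidence is qualitative, so keep one heparin-free isotype tube to check the effect yourself.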